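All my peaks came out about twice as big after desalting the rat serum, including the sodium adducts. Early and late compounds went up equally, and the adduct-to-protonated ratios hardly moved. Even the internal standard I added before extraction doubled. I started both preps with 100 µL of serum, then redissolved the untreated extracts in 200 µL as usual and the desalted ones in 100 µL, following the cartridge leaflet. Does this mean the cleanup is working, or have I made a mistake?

The doubling is almost certainly just the smaller final volume. You put the extract from 100 µL of serum into 100 µL instead of 200 µL, so everything is twice as concentrated, including the internal standard you added at the start. You haven't spoiled anything, but the two preps aren't directly comparable as they stand.

Halve the desalted peak areas and they match the untreated ones. That suggests the cartridge loses little, but gives no sign that it's helping. Useful desalting would normally lower the sodium adducts relative to the protonated ions and benefit compounds eluting near the salt more than the rest, and you saw neither. Either salt wasn't limiting those signals, or the cartridge isn't removing much. Adducts can also persist because of sodium from glassware and solvents.

To confirm it, dilute a desalted extract with an equal volume of your reconstitution solvent and inject it next to the untreated one, using the same injection volume. I'd expect about the same areas. Your analyte to internal standard ratios should already agree, since the volume cancels out. If you're running HILIC with formate, check sodium removal in those injections using its cluster at m/z 226.95. Adduct areas are a poor guide, since those of late, polar amino acids can rise even when desalting works, probably because suppression eases.

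If you want a firmer test, split pooled serum into three preps each way and redissolve them all in the same volume. Spike a portion of each finished extract, subtract the unspiked signal, and compare with the same spike in clean solvent. That measures suppression separately from recovery. If the cartridge does no better, check that its wash step was followed and that you collected the right fraction.

Unless it reduces suppression or keeps the source noticeably cleaner over a long batch, I'd drop the cleanup. If you'd like the bigger peaks, try redissolving the untreated extracts in 100 µL, spin them well, and check that peak shapes hold. Whichever you choose, use it for the whole study.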